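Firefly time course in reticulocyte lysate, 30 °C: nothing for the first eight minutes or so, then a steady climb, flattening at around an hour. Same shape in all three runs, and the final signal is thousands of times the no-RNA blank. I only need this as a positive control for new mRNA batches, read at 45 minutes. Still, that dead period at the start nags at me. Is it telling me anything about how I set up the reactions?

No, that lag is normal, and your setup sounds fine. Firefly luciferase is about 550 amino acids long and gives no light until it has been completed, released and folded. Reticulocyte ribosomes at 30 °C add roughly one to a few residues per second, so with initiation and folding, eight minutes is about what you'd expect. The steady climb is finished enzyme accumulating, and the plateau comes as the lysate runs down.

Reading at 45 minutes suits your purpose, since it is well past the lag and still on the rise. Keep the timing consistent, and if you have many tubes, stop them on ice or with cycloheximide before reading.

The most useful addition is a reference mRNA from a good batch, frozen in single-use aliquots and run alongside each new one. Reporting the ratio takes care of most variation between lysate lots and assay reagents. Use an RNA dose below saturation, because excess RNA can make a partly degraded batch look as good as an intact one. A single dilution series, say 1 to 20 ng/µl, will show you where the response is still proportional.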